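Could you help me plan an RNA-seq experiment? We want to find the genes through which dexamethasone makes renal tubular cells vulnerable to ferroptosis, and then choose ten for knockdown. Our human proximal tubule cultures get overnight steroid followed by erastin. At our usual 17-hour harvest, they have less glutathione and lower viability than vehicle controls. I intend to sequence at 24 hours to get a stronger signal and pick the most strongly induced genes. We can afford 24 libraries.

Before making libraries, find out whether the steroid still sensitizes at 24 hours. By then it may protect, apparently because receptor-dependent ferritin induction and reduced labile iron outweigh the glutathione deficit. Your supposed vulnerability genes could then be protective ones.

First, keep pretreatment identical and measure annexin V/7-AAD double-negative fractions every four hours, from initial death until few controls survive. Calculate R = steroid-plus-erastin viability / vehicle-plus-erastin viability for each replicate and time. Accept a reversal only if R goes from below 1 to above 1 with a treatment-by-time interaction. This pattern is established in just one line, so the pilot is necessary.

If it reverses, sequence one time from each phase, choosing times that still yield intact RNA. Vehicle, steroid alone, erastin alone, and the combination, at two times in triplicate, use your 24 libraries. Measure glutathione, ferritin heavy chain, and labile iron in sister wells.

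Score every knockdown in both phases. Include the glucocorticoid receptor, and include ferritin because its causal role remains unproven. If R stays below 1 throughout, your original framing stands.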